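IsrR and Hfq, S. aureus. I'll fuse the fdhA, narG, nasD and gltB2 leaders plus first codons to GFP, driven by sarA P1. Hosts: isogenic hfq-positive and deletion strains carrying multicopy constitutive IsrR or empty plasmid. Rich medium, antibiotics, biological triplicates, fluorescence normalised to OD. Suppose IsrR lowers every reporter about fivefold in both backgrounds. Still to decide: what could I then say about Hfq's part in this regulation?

The thing I'd weigh first is whether abundant IsrR could bypass a chaperone it normally needs. Hfq can speed pairing and stabilise small RNAs, and overexpression can partly compensate for its loss in enteric bacteria. For that to mislead me here, Hfq would have to matter substantially at native levels yet leave no trace on any of four targets. Saturation could do that, but S. aureus Hfq is a poor candidate: it lacks the arginine-rich rim that drives annealing in E. coli, and staphylococcal small RNAs generally pair and remain stable without it. I therefore think a hidden requirement is unlikely.

I also consider whether the deletion changes promoter output or growth. Comparing IsrR with empty plasmid within each background largely cancels that, and iron-rich medium should keep chromosomal IsrR repressed by Fur, giving a clean baseline.

I would conclude that Hfq is not required for IsrR to repress the fdhA, narG, nasD and gltB2 reporters, and makes no detectable contribution under these conditions. I'd state that IsrR was expressed from a multicopy plasmid, while expecting the same independence at native levels.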